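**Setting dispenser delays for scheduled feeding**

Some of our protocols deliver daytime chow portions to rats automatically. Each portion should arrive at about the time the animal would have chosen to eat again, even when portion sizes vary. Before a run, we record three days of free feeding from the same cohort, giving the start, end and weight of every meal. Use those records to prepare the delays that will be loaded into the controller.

1. Reconstruct gut fullness, because rats often begin meals with earlier food still present. From zero after a long pause, calculate x = max(0, √(previous x) − k × gap/2)² + meal grams, where gap is the time since eating stopped.
2. Use one emptying constant, k = 2√x₀/T, where x₀ grams clear in time T. Without clearance data, choose the k that best predicts held-out intervals.
3. Pair complete light-phase intervals with x at their start. Keep night meals in the running fullness, but exclude night intervals, which depend on fullness more weakly.
4. Fit interval = a + b × x with a random intercept per rat. This separates baseline waiting from delay per gram. A fixed minutes-per-gram figure merges them and misjudges the wait when portions change.
5. Check the line against a moving average, and repeat at 0.5 and 1.5 times k, because fullness is modelled.
6. Have the controller update x after each portion is eaten and wait a + b × x. Treat this as an average, since spontaneous intervals scatter widely.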